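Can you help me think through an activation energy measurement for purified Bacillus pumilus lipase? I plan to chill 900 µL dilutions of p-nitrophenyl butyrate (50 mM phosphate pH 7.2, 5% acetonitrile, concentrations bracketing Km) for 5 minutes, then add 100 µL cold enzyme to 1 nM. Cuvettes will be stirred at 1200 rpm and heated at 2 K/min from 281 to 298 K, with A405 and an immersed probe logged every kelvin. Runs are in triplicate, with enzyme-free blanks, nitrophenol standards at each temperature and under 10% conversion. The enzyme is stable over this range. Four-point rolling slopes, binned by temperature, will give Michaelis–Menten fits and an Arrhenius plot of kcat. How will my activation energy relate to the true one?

I picture the lipase arriving cold in equally cold substrate, mixing within seconds, then warming by one kelvin every thirty seconds for eight and a half minutes. Its turnover and ordinary conformational adjustments are much faster than that, so it should stay at steady state. Stirring keeps its surroundings uniform, and the immersed probe reports the temperature it actually feels.

Is it still all active at the end? At 1 nM, it could be lost to the walls or the stirred air interface, and because time and temperature rise together, that would flatten the Arrhenius plot. A progressive 10% loss would lower the activation energy by roughly 4 kJ/mol. Given the stated stability and short, cool run, I have no good reason to expect substantial loss, and any constant fraction lost on mixing changes only the intercept.

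The enzyme also sees slightly less substrate as it warms. Below 10% conversion, this mainly nudges the fitted Km, with little effect on kcat. The blanks and standards already cover spontaneous hydrolysis and changing nitrophenol ionisation. Each four-point slope averages over just three kelvin, which introduces a tiny, nearly constant proportional error if I assign it to the window's midpoint.

I therefore expect your activation energy to match the value from separate isothermal measurements in this buffer, probably within a few kJ/mol as a rough estimate. It will be the apparent activation energy of kcat over 281 to 298 K, with no important bias from the ramp.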